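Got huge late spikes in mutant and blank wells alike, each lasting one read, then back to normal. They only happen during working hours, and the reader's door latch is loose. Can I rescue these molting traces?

Yes, very probably. Spikes that appear in blanks, last one read and occur only during working hours are almost certainly room light leaking through the loose door. Molts last a couple of hours, so losing isolated reads should barely affect them.

Keep the raw files and clean a copy as follows:

- Use the blanks to identify contaminated reads, for example those more than five median absolute deviations above the local median.
- Mark those time points as missing in all wells, including controls. Don't subtract the blank, because stray light reaches wells unevenly.
- Interpolate across single gaps if your software needs it, and do this before smoothing or detrending, since a spike inflates the moving average and can create false dips.
- If wells spike at different reads, use a running median of three points on each trace instead.

Then overlay the raw and cleaned traces and check that the blanks are flat. Where a gap falls on molt entry or exit, keep the molt but treat that boundary as uncertain by one read.

Before the next run, get the latch fixed, or secure the door and cover the seam with blackout cloth, leaving the vents clear. Test it by reading an empty plate with the room lights on and off, which should give the same counts.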